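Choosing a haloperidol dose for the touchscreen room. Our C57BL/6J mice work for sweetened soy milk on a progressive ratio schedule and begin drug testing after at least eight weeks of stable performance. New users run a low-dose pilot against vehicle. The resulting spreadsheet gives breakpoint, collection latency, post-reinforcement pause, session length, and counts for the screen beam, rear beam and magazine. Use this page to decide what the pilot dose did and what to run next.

1. Schedule fresh vehicle sessions for each drug. An old baseline may differ from the current one by as much as the effect you are seeking.

2. Write one forecast for task performance and another for free movement. This step matters most. At borderline exposure, expect less activity even with normal breakpoints, pauses and collection times. Well-learned responses to cues can outlast spontaneous movement under dopamine blockade, and fetching soy milk is one of those responses. A mouse that works normally may still be moving considerably less.

3. Convert all three counts to rates by dividing by session minutes. Mice quit at different times, so totals confuse activity with persistence. Compare each zone with the same mouse's vehicle rate, since pooling hides where a change occurred.

4. Mark the dose as active if rates fall while breakpoint holds. Pilot a longer interval between injection and testing before giving more, because the same dose may affect responding once it has had more time to act.

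5. When breakpoint changes, look at location. A shift restricted to the screen beam suggests altered engagement, because that is where the work happens. A decline across screen, rear and magazine suggests broad motor suppression, so motivation alone cannot be assumed to explain it.

6. Repeat with another D2 antagonist, such as raclopride. Agreement makes a peculiarity of haloperidol less likely. Size that experiment from touchscreen pilot data, as suppression reported with levers is often greater.

7. State the limits in your report. This guidance has a small evidence base, and the protective role of practice is unproven. Lower activity could also originate outside the brain. Which measure changes first can vary with dose and timing, so check both each time, especially with newly trained mice, more strenuous responses or a different class of drug.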